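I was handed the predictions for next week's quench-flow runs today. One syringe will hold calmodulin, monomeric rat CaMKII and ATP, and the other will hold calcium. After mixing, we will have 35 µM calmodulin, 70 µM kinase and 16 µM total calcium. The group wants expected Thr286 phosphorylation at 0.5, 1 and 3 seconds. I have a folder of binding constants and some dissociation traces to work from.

My first thought is to calculate fully loaded calmodulin at equilibrium and feed it to the kinase. But I have 140 µM of sites competing for 16 µM calcium. The N-lobe lets go quickly and the C-lobe fills slowly, so they will probably seldom be full together. That shortcut could put me a hundredfold or more above a kinetic prediction. Excluding partly loaded calmodulin from binding would pull me down only three- or fourfold, so I can't count on cancellation.

I need mass-action equations for nine loading states, with zero to two ions per lobe, each free or kinase-bound, and with calcium conserved. Around every cycle, kinase must tighten calcium binding by the same factor that calcium tightens kinase binding. The dissociation traces will divide that factor between on and off rates. I'll let paired subunits phosphorylate at about 1 per second when fully loaded, and 10 to 20 times slower with one full lobe.

Then I'll vary the uncertain constants, especially pairing affinity, and plot every state. Fully loaded species must total no more than 4 µM. The hundredfold figure is only a model expectation, so our quenches will be the test.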